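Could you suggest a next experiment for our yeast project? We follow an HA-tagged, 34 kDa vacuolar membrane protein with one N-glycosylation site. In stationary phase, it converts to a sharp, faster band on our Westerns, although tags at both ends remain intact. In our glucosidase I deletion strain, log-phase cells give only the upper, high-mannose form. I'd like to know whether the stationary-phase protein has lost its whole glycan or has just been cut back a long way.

Use the deletion strain to make two markers, one with a single sugar and one with none. Endo H produces the first by leaving the innermost GlcNAc, and PNGase F produces the second. It may seem redundant to run both when they differ by about 203 Da. At 34 kDa, however, a membrane protein with that GlcNAc can sit perceptibly higher on a Western, as mass is only one influence on mobility. Seeing that gap is what would make your comparison informative.

1. Prepare log-phase membranes from the deletion strain. If the protein aggregates when boiled, try room-temperature denaturation in 1% SDS.
2. Set up a mock reaction, an Endo H reaction and a PNGase F reaction. Protect PNGase F from SDS by mixing in nonionic detergent first, and continue both digests until no starting band remains.
3. Run those three consecutively, followed immediately by stationary-phase extract. Titrate the loads to obtain fine bands with comparable HA signals.
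4. Check the markers on repeat gels. The mock should be highest, Endo H should remove roughly 1–2 kDa, and PNGase F should bring the band down a little further. If that last difference is missing, try a longer gel, and draw no conclusion about complete removal meanwhile.
5. Once the gap holds, place your stationary-phase band against both markers. Matching PNGase F argues for total loss. Sitting slightly higher, near the Endo H marker, argues for a remnant.
6. Run stationary-phase extract with and without PNGase F too. Any reproducible downward shift establishes that N-glycan remained. No change leaves the matter open, because single GlcNAc stubs are resistant and small losses can go unresolved.

The gap is not guaranteed, as the supporting evidence is narrow and qualitative. The asparagine-to-aspartate conversion caused by PNGase F may also contribute to it. Naming the sugars in a remnant would take mass spectrometry or NMR.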